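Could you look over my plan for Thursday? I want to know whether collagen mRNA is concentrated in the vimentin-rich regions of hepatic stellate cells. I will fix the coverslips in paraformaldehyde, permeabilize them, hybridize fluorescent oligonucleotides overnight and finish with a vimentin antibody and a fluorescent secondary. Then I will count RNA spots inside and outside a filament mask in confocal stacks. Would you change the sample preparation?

Most people would start with the standard paraformaldehyde protocol for in situ hybridization, and so should you. Methanol followed by acetone becomes preferable when probes are hybridized in live cells and their contacts with vimentin are read by proximity ligation, where paraformaldehyde can reduce signal despite normal staining. Your probes go on after fixation, and you image them directly, so there is no ligation signal to lose. Fix, permeabilize and hybridize as planned, keep the antibody solutions free of RNase, and include your usual no-probe coverslip to set the spot threshold.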